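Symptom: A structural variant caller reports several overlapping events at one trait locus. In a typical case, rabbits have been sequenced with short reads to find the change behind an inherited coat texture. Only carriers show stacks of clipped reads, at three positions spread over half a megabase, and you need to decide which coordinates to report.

Possible cause: Carriers have DNA that the reference lacks, and its reads are landing on short matching repeats at unaltered sites. Neither crisp edges nor perfect association proves a breakpoint.

Fix: Run long-range PCR across all three positions in homozygous carriers and noncarriers, allowing for unexpectedly long products, and read the products end to end. A position matching the reference in carriers is probably intact. Insert the recovered allele where its flanks belong, then realign the cohort.

Check: Every stack should clear, including distant ones. Investigate leftovers as assembly errors or additional variants, and report only verified coordinates.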